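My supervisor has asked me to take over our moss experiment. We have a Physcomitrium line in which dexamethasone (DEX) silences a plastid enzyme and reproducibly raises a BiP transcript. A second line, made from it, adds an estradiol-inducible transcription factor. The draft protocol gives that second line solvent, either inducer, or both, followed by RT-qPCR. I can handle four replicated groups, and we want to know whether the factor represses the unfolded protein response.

Calling the factor a repressor because BiP falls with both inducers could be wrong. In Arabidopsis accumulating MEcPP, estradiol can lower unfolded protein response markers even without an estradiol-responsive construct. Silencing and metabolite levels can look normal throughout, so my routine checks would miss it. Support for this is limited and may not extend to moss, but the draft gives me no way to find out.

I therefore need the original line on both inducers in my very first run. I'll make room by postponing the unstressed groups, accepting that I won't measure the factor's effect without stress. Both lines will get DEX, each with estradiol or matched solvent, on the same schedule. I'll keep estradiol as low and brief as reliable induction permits and verify comparable knockdown.

My readout is Ct(reference) − Ct(BiP). I'll find the mean estradiol-minus-solvent difference for each line and subtract the original line's value from the second line's. Then I'll test the genotype × estradiol interaction by two-way ANOVA and report its interval. Only an extra drop in the second line would support repression.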